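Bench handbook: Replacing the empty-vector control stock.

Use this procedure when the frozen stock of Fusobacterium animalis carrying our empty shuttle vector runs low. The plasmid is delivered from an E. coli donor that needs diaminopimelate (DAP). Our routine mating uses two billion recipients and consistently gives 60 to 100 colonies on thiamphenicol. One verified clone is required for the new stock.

Low transfer efficiency limits work that needs many independent transconjugants. Such work warrants more cells and a trial of 12% ethanol on the recipient for 15 minutes, followed by washing. Here one clone suffices, so follow the routine.

1. Wash and mix untreated cells, because the existing yield is ample.
2. Mate anaerobically at 37°C for 18 to 20 hours on supplemented Columbia agar with 300 µM DAP, which sustains the donor.
3. Select on 5 µg/mL thiamphenicol without DAP to eliminate donors and plasmid-free recipients.
4. Restreak and genotype a colony before freezing, to ensure a pure, correct stock.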